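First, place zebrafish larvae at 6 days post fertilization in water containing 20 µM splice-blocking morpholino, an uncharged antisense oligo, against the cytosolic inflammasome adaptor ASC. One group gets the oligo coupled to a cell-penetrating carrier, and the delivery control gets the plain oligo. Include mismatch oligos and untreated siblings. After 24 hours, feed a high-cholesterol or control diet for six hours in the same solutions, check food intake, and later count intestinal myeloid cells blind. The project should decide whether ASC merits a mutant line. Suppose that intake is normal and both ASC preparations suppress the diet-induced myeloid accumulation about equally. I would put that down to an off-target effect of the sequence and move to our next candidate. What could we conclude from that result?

Fewer myeloid cells in the intestine would tell us that something interrupted the response to cholesterol. Calling that off-target because both preparations work depends on the plain oligo being unable to reach ASC transcripts, and nothing in the design measures that.

Uncharged morpholinos cross membranes poorly, so a carrier matters for most tissues. At six days, however, larvae have an open gut and swallow the surrounding water. Their intestinal lining includes highly endocytic cells that take up macromolecules, and morpholinos resist digestion. We would be exposing that lining to 20 µM oligo for thirty hours, so even inefficient escape from endosomes could deliver enough to alter splicing. These epithelial cells also meet dietary cholesterol first and could initiate the inflammasome signal. Both preparations might therefore knock down ASC where it matters, with equal suppression if each is sufficient.

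Could the sequence instead be binding another RNA? It could, but that also requires entry into cells. If the plain oligo can reach an unintended transcript, it can reach ASC, so the equality does not favor that explanation. An effect at the cell surface or within endosomes remains possible, although a general effect of morpholino chemistry should appear with the mismatch oligos too. Inactive mismatches would support sequence dependence without proving which transcript is responsible.

Reduced feeding would remove the stimulus, but normal intake dismisses that. Carrier toxicity cannot readily explain the result either, because the plain preparation has no carrier.

We could not conclude that the effect is off-target, and dropping ASC would risk discarding a real hit. If the mismatch groups respond normally, local knockdown by both preparations is the more likely reading, though unproven. We should keep ASC, test its splicing by RT-PCR in dissected intestines from each group, since whole larvae could dilute a local change, and repeat with a second, nonoverlapping morpholino. Altered splicing with both preparations and suppression by the second oligo would justify the mutant line.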